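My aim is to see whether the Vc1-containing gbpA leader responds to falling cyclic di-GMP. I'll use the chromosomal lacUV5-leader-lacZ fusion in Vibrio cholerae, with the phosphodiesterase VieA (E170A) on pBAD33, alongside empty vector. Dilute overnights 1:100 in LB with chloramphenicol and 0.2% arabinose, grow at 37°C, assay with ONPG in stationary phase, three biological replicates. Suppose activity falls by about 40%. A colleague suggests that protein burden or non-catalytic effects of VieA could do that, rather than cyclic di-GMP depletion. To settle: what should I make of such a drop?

The detail that matters most here is the allele. E170A replaces the glutamate of VieA's EAL motif, which coordinates the metal needed for hydrolysis. It is the catalytically inactive variant, so inducing it should not deplete cyclic di-GMP. If anything, an inactive protein that interfered with native VieA would push the level up.

That makes your colleague's objection a strong one. Empty vector controls for the plasmid, chloramphenicol and arabinose, but not for making a large amount of VieA. Burden alone would have to be substantial to cost 40% of the activity, and would probably show in the growth curves. However, VieA also retains its receiver and DNA-binding domains, so it could alter expression without slowing growth.

I would therefore read the drop as a non-catalytic or overexpression effect, and not as evidence that the leader senses falling cyclic di-GMP. Check the plasmid sequence, then add wild-type VieA on pBAD33, keeping E170A as its matched negative control and confirming similar protein levels. Measure cyclic di-GMP at harvest and include a lacUV5-lacZ fusion without the leader. A leader-dependent drop with wild-type VieA, beyond that seen with E170A, would support your hypothesis.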